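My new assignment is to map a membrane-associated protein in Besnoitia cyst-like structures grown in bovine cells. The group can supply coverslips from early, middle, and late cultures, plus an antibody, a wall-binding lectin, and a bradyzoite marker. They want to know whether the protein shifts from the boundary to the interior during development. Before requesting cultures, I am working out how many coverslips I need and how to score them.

My first instinct is to use one saponin buffer for everything, but that assumes all ages respond alike. In Toxoplasma, continuous 0.01% saponin can strip GRA5 from mature cysts and make it seem to move inward. A short pulse protects it, yet leaves walls at days 1 to 3 unstained by Dolichos lectin. I therefore need three coverslips per age.

1. I will fix all three in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine.
2. The first, which matters most for localization, gets 0.01% saponin once for 10 minutes. I will wash that out and keep detergent out of every blocking, antibody, lectin, and wash buffer.
3. The second, for wall access, gets 0.01% saponin in blocking buffer for 30 minutes at room temperature and throughout staining.
4. The third gets 0.2% Triton X-100 on that same schedule. It may reveal the youngest walls and is my extraction control, so I expect it could weaken rims at any age.
5. I will find cysts by transmitted light and confirm them with the bradyzoite marker. Searching by lectin could exclude young pulsed cysts.
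6. For each age and treatment, I will divide cysts with peripheral signal by cysts imaged.
7. Wherever the wall is visible, I will mask the widest plane, measure concentric one-pixel layers, subtract background, and scale each channel to its maximum. A peak at or just outside the lectin peak suggests wall or membrane, which confocal imaging cannot cleanly separate.

If rims persist after the pulse but vanish with continuous detergent, I will suspect extraction. Internal spots could be displaced or newly accessible protein, and a dark pulsed interior will not establish absence. Granules inside the parasites may remain inaccessible under all three treatments.

These conditions rest on one Toxoplasma strain in fibroblasts, so I will try them on our youngest and oldest cultures before committing the rest.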